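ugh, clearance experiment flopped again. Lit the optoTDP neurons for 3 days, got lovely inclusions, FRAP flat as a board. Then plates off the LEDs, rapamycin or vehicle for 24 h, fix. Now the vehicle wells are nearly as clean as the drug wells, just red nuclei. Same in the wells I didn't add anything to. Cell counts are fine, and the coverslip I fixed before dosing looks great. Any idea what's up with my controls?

Your inclusions are most likely clearing on their own once the light goes off. The untouched wells rule out the vehicle, and steady counts argue against losing the inclusion-bearing cells. Flat FRAP only shows that there's little exchange over minutes, so light-induced TDP-43 inclusions can stay immobile for hours and still be gone after about half a day in darkness. Red nuclei fit with TDP-43 returning to its normal location.

They don't clear this way in every system, so check yours before repeating the drug. Run a dark time course, fixing at 0, 2, 4, 8, 12, 16 and 24 hours. Pick the point where controls retain half to two thirds of their inclusions, and add rapamycin a few hours before lights off so autophagy has a head start. Fix both arms at lights off for their own baselines.

Follow a few cells live too, using only the red channel, since blue light can reactivate Cry2. Shrinking inclusions confirm reversal, while disappearing cells would reveal selective death, which counts can miss if few neurons have inclusions. Soluble and insoluble blots help separate dissolution from degradation, and a short bafilomycin treatment tests lysosomal involvement.

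If they vanish too fast, try five to seven days of induction, viability permitting, and recheck their lifetime. Or dose with the LEDs on, though that measures formation and clearance together. Score inclusion area per cell as well as percent positive. This run had no room to show an effect, so rapamycin may still work.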